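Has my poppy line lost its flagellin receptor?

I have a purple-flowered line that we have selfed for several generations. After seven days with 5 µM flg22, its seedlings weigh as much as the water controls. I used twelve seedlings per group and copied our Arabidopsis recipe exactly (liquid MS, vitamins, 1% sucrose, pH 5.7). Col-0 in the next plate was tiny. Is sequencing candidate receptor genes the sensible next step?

**Best answer:** Rerun it without sucrose before you sequence anything. A poppy that perceives flg22 perfectly well can show no growth inhibition in 1% sucrose. Col-0 is stunted regardless, so it could never have warned you about this.

You can germinate as before. Make the treatment liquid in two versions, with 0% and 1% sucrose, and test water against 5 µM flg22 in both. Twelve seedlings per group is fine. Match the MS strength, replace neither liquid, and weigh on day seven. For each version, work out 100 × (1 − mean treated weight / mean mock weight), then confirm it in an independent run.

Inhibition of around a quarter is a normal poppy response. If it shows up once the sugar is gone, your line perceives flg22. Sugar might offset the growth cost of defence, but that is untested, and the masking itself rests on little evidence, which is why I suggest running both versions.

If both stay negative, try a luminol reactive oxygen assay on leaf discs next.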